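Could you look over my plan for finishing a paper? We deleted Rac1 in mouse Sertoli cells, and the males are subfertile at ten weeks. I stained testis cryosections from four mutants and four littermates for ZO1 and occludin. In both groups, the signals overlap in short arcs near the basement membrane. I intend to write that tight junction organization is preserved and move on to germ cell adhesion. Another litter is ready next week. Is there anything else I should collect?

Collect whole tubules before writing that sentence. The junctions form a mesh parallel to the tubule wall, and your sections cut it edge-on. Even a badly fragmented mesh can give overlapping basal arcs. So far, you can say only that both proteins remain basal.

Decapsulate one fresh testis per mouse and tease the tubules apart in PBS. Washing between treatments, digest with 1 mg/ml collagenase for 5 minutes at room temperature, fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂, and permeabilize for 25 minutes in 0.25% Triton X-100 with 0.05% Tween 20. Block, stain overnight at 4°C for ZO1 and WT1, apply secondaries and mount.

The imaging matters most. Take confocal stacks face-on through the near wall's junctional layer and make maximum-intensity projections, leaving out the far wall because it could fill gaps. Look for connected cell outlines versus fragments in several regions per mouse. Littermates processed alongside must show a connected network, or you should suspect the preparation.

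Even continuous ZO1 would leave sealing untested, which requires a biotin tracer in separate testes.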